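At a glance, I would have taken a negative PCR for the Listeria CC9 marker to mean that an isolate belongs to another lineage. Yet nearly identical members of one clone can lack the marker gene, probably because neighbouring mobile elements delete it. Discarding negatives can discard the strain being traced.

My other reading concerns heparan sulfate, a cell-surface sugar chain. Deleting an enzyme that adds 3-O-sulfate can abolish binding by antithrombin, the usual probe, while most of that modification survives in motifs that antithrombin ignores. In each case, losing one identifying feature is mistaken for losing the thing itself.

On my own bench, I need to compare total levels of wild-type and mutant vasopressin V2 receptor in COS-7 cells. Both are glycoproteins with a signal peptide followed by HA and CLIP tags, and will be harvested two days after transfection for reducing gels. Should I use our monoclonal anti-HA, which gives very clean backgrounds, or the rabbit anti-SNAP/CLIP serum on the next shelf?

These samples may hold different mixtures of processed forms, so a probe that favours one form would confuse the mixture with the amount. HA recognition is my marker gene or antithrombin motif, and mature receptor is what might persist without it. A mutant that stalls before maturation could then look more abundant than a wild type that matures efficiently.

For V2 this is only a suspicion. What is known is that on an M3 receptor tagged this way, anti-HA can miss the predominant mature, N-glycosylated species even on denaturing blots. The explanation is open, and I can't infer that the tag is physically lost as the gene is.

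I'll choose the antiserum, and run a duplicate anti-HA blot once to see whether the patterns differ. Untransfected cells will identify background bands. Tunicamycin during expression, starting at about 6 µM, should replace mature receptor with a faster band on the antiserum blot. For each construct, I'll report the sum of mature and immature signals over the loading signal.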